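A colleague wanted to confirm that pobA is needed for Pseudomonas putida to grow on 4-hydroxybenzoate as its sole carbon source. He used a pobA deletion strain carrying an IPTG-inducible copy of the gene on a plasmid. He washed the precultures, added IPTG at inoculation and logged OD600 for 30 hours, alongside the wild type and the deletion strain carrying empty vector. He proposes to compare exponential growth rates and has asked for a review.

Curves like these arise as cells make the missing enzyme, begin consuming the substrate and then grow until it runs out. Their exponential slopes show how well the plasmid restores the pathway.

Inducer timing deserves a second look when IPTG drives CRISPR interference against a gene required to use the only carbon source. There, induction at inoculation may favor weakly repressed cells, and waiting for early exponential growth can deepen the slowdown. In this strain, however, IPTG switches the required gene on. There is no knockdown to escape, and withholding inducer could simply keep the cells in lag. His timing is right.

He should proceed with his analysis. For each well, he should subtract the medium blank, plot ln(OD) against time and fit the straight portion. He should then compare rates across independent cultures, reporting lag separately. If the complemented strain grows and the empty-vector deletion strain does not, the data support a requirement for pobA. A rate somewhat below the wild type's would not undermine that conclusion, since plasmid expression rarely matches native expression.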